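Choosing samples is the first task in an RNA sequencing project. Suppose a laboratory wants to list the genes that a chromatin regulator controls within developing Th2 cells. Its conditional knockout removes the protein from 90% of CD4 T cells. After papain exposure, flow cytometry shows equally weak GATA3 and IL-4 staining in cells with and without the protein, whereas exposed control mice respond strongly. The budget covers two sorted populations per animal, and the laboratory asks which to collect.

The gene list depends on having a reference population that actually responds. Here, even intact cells fail, possibly because too few neighbors make the IL-4 that drives differentiation. Sequencing them against deleted cells could miss the Th2 program altogether. Using separate control mice would instead confound the regulator's effects with differences in cytokine exposure.

Collect the samples from mixed marrow chimeras. Reconstitute irradiated CD45.1 recipients with half CD45.1/CD45.2 control and half CD45.2 mutant marrow. For mutant share m and deletion efficiency d, the intact fraction is 1 − md, here 55%. Allow at least eight weeks before giving papain.

Before paying for libraries, verify that control donor cells reach a GATA3+ IL-4+ frequency near that of control-only chimeras. Otherwise, reduce m. Then sort live single CD4 T cells from each donor, excluding recipient cells, and check deletion in an aliquot. Analyze expression with samples paired by mouse.

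The resulting differences reflect cell-intrinsic consequences of losing the regulator, although they will include indirect effects of failed differentiation as well as direct targets.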